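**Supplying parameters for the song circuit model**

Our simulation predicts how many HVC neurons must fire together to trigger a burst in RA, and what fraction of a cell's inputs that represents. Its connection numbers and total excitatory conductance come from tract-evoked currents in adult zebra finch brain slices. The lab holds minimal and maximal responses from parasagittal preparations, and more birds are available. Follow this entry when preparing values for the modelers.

1. **Treat the existing maxima as provisional.** HVC axons can stray from a parasagittal section containing both nuclei, leaving the model with too few connections.
2. **Cut new hemispheres on a ramp near 26°, medial face attached and dorsal edge downhill.** This oblique plane should spare more fibers.
3. **Compare against flat-cut partner hemispheres, because the advantage is poorly documented.** Choose the plane yielding greater maximal evoked currents at similar single-fiber amplitudes.
4. **Export values from that plane as lower bounds.** Remaining losses still inflate the apparent fraction of inputs needed for a burst.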